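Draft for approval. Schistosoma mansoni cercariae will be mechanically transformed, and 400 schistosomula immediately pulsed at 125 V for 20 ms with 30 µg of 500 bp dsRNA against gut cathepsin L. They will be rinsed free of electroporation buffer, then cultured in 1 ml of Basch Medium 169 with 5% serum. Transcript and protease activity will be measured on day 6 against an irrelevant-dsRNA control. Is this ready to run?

Comments. One housekeeping step also sets the length of the treatment. Cleaning up after a delivery procedure is harmless only if delivery has finished, and any uptake still to come is lost with the discarded liquid.

Rinsing away the buffer here also discards the dsRNA. Cathepsin L could stay near control levels, wasting both assays.

Newly transformed schistosomula can depend mainly on prolonged soaking for silencing, probably because they ingest dsRNA within the first hours. Expect only 0–15% knockdown of gut transcripts after a pulse and wash, and about 50% for tegument transcripts, against more than 75% from soaking. Experience elsewhere is mixed, so revise and verify as follows.

1. Drop the pulse and rinse from the main protocol.
2. Put the worms directly into the 1 ml of medium with 30 µg/ml dsRNA, and leave it there for six days.
3. In the first run, keep the drafted method alongside, giving each its own control.
4. Compare knockdown with primers outside the dsRNA region before committing further batches.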